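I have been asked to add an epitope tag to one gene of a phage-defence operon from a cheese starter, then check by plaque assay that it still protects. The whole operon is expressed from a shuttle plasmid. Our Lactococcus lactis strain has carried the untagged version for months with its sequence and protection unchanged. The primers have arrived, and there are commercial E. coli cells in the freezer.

My first decision is which cells receive the assembly. The E. coli is convenient, but if the active operon harms it, I could recover only broken copies and wrongly blame the tag. I know our Lactococcus maintains the system, so I will electroporate the desalted assembly straight into it, despite the lower yield, and sequence several whole plasmids. I have no evidence that this particular operon troubles E. coli, though a wild-type assembly in both hosts would check that. If clones come back broken in different places, I will question the host first.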